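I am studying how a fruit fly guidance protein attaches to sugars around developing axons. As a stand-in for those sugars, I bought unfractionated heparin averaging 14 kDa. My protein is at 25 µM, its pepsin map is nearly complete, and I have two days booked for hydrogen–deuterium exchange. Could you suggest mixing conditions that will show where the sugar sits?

Use about five proteins per chain, which here means 5 µM heparin, or 0.07 mg/mL. Avoid aiming for saturation: long chains bind several proteins at once, and even a 1:1 mixture can look protected everywhere while losing peptides. Spend day one labeling 5:1, 2:1 and heparin-free samples, including a point at 30 seconds or sooner, when local protection is likeliest to show. Carry forward the smallest dose that gives a reproducible patch with good coverage. This has not worked uniformly across labs, so check those samples and titrate upward if nothing changes.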